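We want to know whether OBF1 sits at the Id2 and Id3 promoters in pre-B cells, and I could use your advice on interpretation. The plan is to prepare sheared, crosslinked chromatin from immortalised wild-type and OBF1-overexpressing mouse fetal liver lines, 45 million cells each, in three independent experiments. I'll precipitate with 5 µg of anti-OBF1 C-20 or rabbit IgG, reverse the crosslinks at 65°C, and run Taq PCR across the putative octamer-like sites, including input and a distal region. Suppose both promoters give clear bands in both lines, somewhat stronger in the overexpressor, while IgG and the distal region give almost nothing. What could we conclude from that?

Let's follow the chromatin through and ask what else could make those bands. Formaldehyde links proteins to each other as well as to DNA, which helps us because OBF1 is recruited through Oct1 or Oct2. Shearing releases open promoters readily, and beads, tubes and immunoglobulin can retain them nonspecifically. But that background, or DNA contaminating the buffers, should also appear with IgG. Reversal at 65°C is shared by all samples, and input tells us whether the distal primers work.

Could C-20 recognise another chromatin protein? IgG cannot exclude that. To explain everything, though, that protein would have to occupy both promoters and supply most of the signal, with a further explanation needed for the increase in the overexpressor. Pre-B cells express endogenous OBF1, so a wild-type band is expected, and limited Oct-bound sites could keep the increase modest. Real occupancy is the simpler reading, and OBF1-deficient cells would be the direct test of the remaining doubt.

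Then we have Taq. Endpoint PCR compresses differences as it approaches plateau, and equal cell numbers need not yield equal chromatin. That could readily distort a modest difference between lines, so we treat it as supporting evidence only. It would not plausibly create the contrast between clear bands and nearly blank controls from the same chromatin.

We can reasonably conclude that the result supports OBF1 occupancy at the Id2 and Id3 promoters in these lines, including at endogenous levels. Greater occupancy with overexpression is suggested, and needs input-normalised qPCR to quantify. Because the fragments span a few hundred bases, we have placed OBF1 near the octamer-like sites, without yet showing that those motifs recruit it or that it regulates either gene.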